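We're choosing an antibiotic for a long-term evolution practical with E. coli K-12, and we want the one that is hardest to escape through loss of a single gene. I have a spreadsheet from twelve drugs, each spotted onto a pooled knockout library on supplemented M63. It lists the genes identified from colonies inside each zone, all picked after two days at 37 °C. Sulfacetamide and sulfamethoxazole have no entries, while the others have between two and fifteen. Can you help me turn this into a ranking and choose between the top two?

Hit counts from these plates depend on whether resistant colonies have had time to appear, and under sulfonamides that can take about a week. Two days is generally enough for other classes. Your two apparent winners are therefore unmeasured, and ranking them first could select a drug that is readily escaped. Deleting enzymes that divert folate pathway intermediates, for example, can give sulfonamide resistance.

Change both zeros to missing values, then fill them in as follows.

1. Replate the library with each sulfonamide, using about ten million cells per plate, beside plates of the parent alone.
2. Score after seven days. This duration is a rule of thumb, so track whether the library's excess of colonies has settled.
3. Sequence up to 48 colonies per plate, matching your effort for the other drugs, and require two separate colonies per gene throughout.
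4. Confirm candidates in 1:500 mixtures with the parent, keeping each drug's incubation time. Look for the mutant in at least three of four zone colonies.

Now rank by confirmed genes, listing incubation times alongside. Even a remaining zero means only that this assay found no escape route.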